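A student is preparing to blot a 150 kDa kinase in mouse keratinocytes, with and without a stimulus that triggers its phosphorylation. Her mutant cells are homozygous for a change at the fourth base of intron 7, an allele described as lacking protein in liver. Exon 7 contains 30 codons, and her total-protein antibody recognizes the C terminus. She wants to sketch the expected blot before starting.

**1. What should she draw in the mutant lanes for total kinase?**

She should draw a band, possibly fainter than wild type, both with and without stimulation. Copying the liver blank assumes that the allele behaves alike everywhere. However, the change lies outside the two nearly invariant donor positions and spares all coding exons, so keratinocytes may splice some transcripts normally.

**2. Would a band at the usual height prove that the kinase is intact?**

It would not. Skipping exon 7 in frame removes about 30 × 0.11 = 3.3 kDa and preserves the epitope. Such a shift may be invisible at 150 kDa, and a band does not establish function.

**3. How can she find out whether her cells really lack the protein?**

She should run wild-type, mutant and validated deletion keratinocytes together under both conditions, probing total and phosphorylated kinase on parallel membranes. A missing phosphorylation signal alone cannot show absence. A total band shared by wild type and mutant but missing from the deletion indicates residual protein, in which case the deletion becomes her negative control.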